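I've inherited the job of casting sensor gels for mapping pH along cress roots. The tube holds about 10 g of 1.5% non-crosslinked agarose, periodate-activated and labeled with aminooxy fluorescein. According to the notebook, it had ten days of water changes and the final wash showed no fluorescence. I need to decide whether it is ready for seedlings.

Labeled agarose can retain free dye for weeks in water, so perhaps half of this fluorescence could wander and blur my maps. That final wash only tells me what came out. I'll rinse the gel with acetone, dissolve it completely in 20 mL DMSO, precipitate with acetone and give it a night in 200 mL acetone. After rinsing, drying and recasting, I'll look for fluorescence recovery after photobleaching, using some original gel for comparison. If bleached spots refill, I'll purify again. If they stay dark, including one watched for 1–2 hours, I can add seedlings.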